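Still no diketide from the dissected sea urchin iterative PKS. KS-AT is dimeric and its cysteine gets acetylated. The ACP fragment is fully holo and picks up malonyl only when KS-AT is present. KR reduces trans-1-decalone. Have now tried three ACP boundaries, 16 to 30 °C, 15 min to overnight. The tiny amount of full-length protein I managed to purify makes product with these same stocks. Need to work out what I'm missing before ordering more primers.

My best bet is that the untethered ACP docks poorly with the KS, which AT loading doesn't test. Primers can wait while you check these:

1. Try 100 µM E. coli holo-ACP alongside yours. It naturally serves separate enzymes and may work where excised ACPs fail, though not with every synthase. Confirm malonyl loading, or preload as below. KS-dependent product with only this carrier implicates your ACP fragment.
2. The KS may need much more ACP. Titrate 50 to 500 µM against 5 to 10 µM KS-AT, preloading malonyl with Sfp onto apo ACP.
3. Diketide may be forming but staying bound. Check by intact mass and pantetheine ejection, with and without KR and NADPH. Acetoacetyl alone implicates KR recognition, hydroxybutyryl means failed release, and accumulating acetyl suggests decarboxylation or direct acetyl loading.
4. An omitted linker or domain may organize docking. Add back any remaining fragments.

If neither carrier gives condensation, suspect the KS-AT fragment too. Order primers for a single cut, keeping everything upstream of the ACP intact, and compare against full-length protein.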